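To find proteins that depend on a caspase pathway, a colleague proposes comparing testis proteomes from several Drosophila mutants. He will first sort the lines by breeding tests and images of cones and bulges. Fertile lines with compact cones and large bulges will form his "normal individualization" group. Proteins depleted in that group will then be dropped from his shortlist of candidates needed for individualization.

The shortlist depends on the sorting, and the sorting could discard the proteins he wants. A line can meet all three of his criteria with roughly half its cysts defective. How often this happens is unknown, as the example comes from a lone mutant.

Every line headed for the normal group should therefore undergo electron microscopy beside a matched control. At least two to three testes per genotype is workable for large defects, while small ones need more males. He should identify mature cysts by their central location and differentiated mitochondrial derivatives, then count those lacking a separate membrane around each of the 64 spermatids. Retained cytoplasm needs its own count, because it also occurs in enclosed spermatids. Controls must be scored alike, since a section ahead of the cones can make a healthy cyst look failed.

Lines clearly above control on either count belong in the defective group. The others can be listed, with counts, as showing no large defect. He should describe unsectioned lines only by fertility and cone appearance, and drop no candidates on their account.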